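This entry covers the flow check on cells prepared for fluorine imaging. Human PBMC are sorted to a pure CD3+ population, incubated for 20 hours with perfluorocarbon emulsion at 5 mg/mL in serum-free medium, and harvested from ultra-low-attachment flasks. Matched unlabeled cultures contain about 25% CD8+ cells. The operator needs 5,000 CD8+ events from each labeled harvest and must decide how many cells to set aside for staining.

Most people would divide the target by the unlabeled frequency and add a modest margin, and that is correct here. The calculation fails for CD11b+CD14+ monocytes in PBMC labeled overnight, whose measured share can drop around tenfold. These cultures contain only sorted T cells, and lymphocyte frequencies generally shift only modestly.

1. Divide 5,000 by 0.25 to obtain 20,000 live events. The matched culture is a suitable guide because it has had the same handling.
2. Double the budget to 40,000 live events to cover ordinary variation. A monocyte-sized allowance would use up cells needed for imaging.
3. Divide by viability and by retention through staining and gating, since some cells never become usable events. With values of 0.90 and 0.60, set aside at least 75,000 cells.
4. Stop acquisition at 5,000 live CD3+CD8+ singlets, so that counting precision is similar across harvests.
5. Record the observed percentage and viability beside the unlabeled values. This documents the preparation, and no adjustment to the percentage is needed.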